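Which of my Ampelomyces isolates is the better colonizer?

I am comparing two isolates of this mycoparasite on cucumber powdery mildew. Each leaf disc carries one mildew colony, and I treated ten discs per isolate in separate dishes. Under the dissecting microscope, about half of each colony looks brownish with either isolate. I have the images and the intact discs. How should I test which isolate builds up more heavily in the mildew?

Measure Ampelomyces DNA per colony by absolute qPCR. This fungus grows inside mildew hyphae, so browning misses hidden growth, and equally brown areas can hold different amounts.

Cut out each entire mildew colony along its edge, keeping the leaf beneath it. Brushing the top or punching the centre leaves growth uncounted. Weigh, freeze and grind each piece, then extract a weighed portion.

Use Ampelomyces-specific primers against a gene that is single-copy in both isolates. Confirm that untreated mildewed leaf is negative, and dilute extracts to check inhibition. Fit tenfold standards to Cq = a + b × log10(copies), then calculate:

Copies per colony = 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (piece mass/extracted mass).

Compare log10 totals with discs as replicates. Ten raised to the mean difference gives the fold change.

Evidence on how much images miss is thin, so plot your totals against browning to see for yourself. Note sporulation as well, because spores add DNA. More copies alone will not demonstrate better mildew control.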